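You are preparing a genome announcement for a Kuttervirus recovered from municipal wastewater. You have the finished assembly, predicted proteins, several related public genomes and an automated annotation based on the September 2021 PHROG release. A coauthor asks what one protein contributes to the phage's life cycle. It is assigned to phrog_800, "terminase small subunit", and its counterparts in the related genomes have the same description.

Question 1. Do a strong match and agreement among relatives settle the function?

Answer. They do not. Establish membership by building an HHblits profile against UniRef30 and comparing it with PHROG, requiring a probability of at least 80% and an E-value of at most 1e-4. Passing shows that the protein belongs to the family, whose name may still be wrong. Relatives annotated from the same database inherit that name and provide no independent confirmation.

Question 2. What should you examine next?

Answer. Scan the entire annotation for duplicates of normally single roles. Kuttervirus has another small terminase beside the large subunit, far from phrog_800. Favor that one and investigate the extra copy.

Compare all profiles with pdb70, including those with confident labels. Consider hits with probability above 80% and E-value below 1e-3, and inspect coverage, since one small domain cannot establish a whole protein's function. The phrog_800 protein matches deoxynucleoside kinases.

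Then read the neighbors. In Kuttervirus, the following genes encode thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase. A deoxynucleoside kinase fits this pathway. The agreement between structure and context matters most, because phage genomes are mosaic and an odd position alone cannot overturn a label.

Question 3. What should you report, and how do you check it?

Answer. If your genome shows this pattern, override the label with "putative deoxynucleoside kinase". The protein would help prepare DNA building blocks before and during replication, whereas a terminase packages DNA later. Record the original label, release and evidence. If structure and context conflict or are uninformative, report the function as uncertain.

Confirm that the gene arrangement recurs in relatives and that the other small terminase fills the packaging role. The evidence is computational and comes from closely related phages, so activity, exact substrate and timing remain inferred until tested experimentally. This case does not show how often labels are wrong, and you should check whether later releases differ.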